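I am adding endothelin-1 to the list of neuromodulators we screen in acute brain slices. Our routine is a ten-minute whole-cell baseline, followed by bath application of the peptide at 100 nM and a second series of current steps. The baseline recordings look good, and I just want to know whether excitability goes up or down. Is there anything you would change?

Cut the concentration to about 200 pM, which is 100 µL of 100 nM peptide per 50 mL of bath. Endothelin-1 constricts vessels even in slices, and at 1 nM or more this can destabilize recordings and eliminate spikes, mimicking neuronal inhibition. The limit rests on sparse amygdala data, so image a large nearby vessel before and during application. Reduce the dose if it narrows, the tissue shifts or series resistance drifts more than 15% over 30 minutes. Cells should still fire when driven hard. Never enter the constricting range to enlarge an effect.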